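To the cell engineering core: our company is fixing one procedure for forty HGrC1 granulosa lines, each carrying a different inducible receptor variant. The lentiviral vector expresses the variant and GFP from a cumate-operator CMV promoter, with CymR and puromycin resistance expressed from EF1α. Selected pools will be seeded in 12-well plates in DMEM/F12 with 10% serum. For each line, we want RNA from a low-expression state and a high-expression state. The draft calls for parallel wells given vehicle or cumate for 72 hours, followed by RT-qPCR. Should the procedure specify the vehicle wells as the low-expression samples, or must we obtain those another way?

We are relying on CymR to hold down a strong CMV promoter, so the case against vehicle wells is that repression could be poor. Lentiviral pools vary in copy number and integration site, and some cells will leak. If that leak approached the induced level, we would have healthy, resistant cultures and two nearly identical RNA samples.

Does this construct give us reason to expect that? Every intact copy brings its own repressor, so extra operators arrive with extra CymR. Puromycin selects for activity of the EF1α cassette that supplies it, and repressor has time to accumulate during selection. A minority of leaky cells would narrow the difference in bulk RNA, but would be unlikely to erase it. A potent receptor variant might signal even at basal abundance, yet we are asking for low expression, which does not require zero expression or zero signaling.

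We should also consider whether the culture could switch the system on by itself. DMEM/F12 with serum is not an expected source of cumate, and the familiar worry about tetracyclines in serum concerns a different repressor. Nothing about granulosa cells gives us a specific reason to expect CymR to fail. Seventy-two hours is enough for induction, and parallel wells share the same culture age and solvent exposure.

Obtaining low expressers by sorting on GFP would actually weaken the comparison. We would select different integration sites and copy numbers, and add handling stress across forty lines. Splitting each pool keeps those features matched, and the planned RT-qPCR can tell us the separation each line achieves.

We should specify the vehicle wells as the low-expression samples and the cumate wells as the high-expression samples, both harvested at 72 hours as drafted. We can be fairly confident in that as the single procedure for all forty lines.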